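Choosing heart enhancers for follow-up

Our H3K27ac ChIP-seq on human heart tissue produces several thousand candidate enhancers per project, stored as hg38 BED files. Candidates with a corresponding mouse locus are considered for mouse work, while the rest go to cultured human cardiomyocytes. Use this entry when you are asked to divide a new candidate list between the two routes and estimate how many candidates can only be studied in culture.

Independently built whole-genome alignments miss different parts of the sequence that humans and mice share, even when they map the same percentage of intervals. Routing candidates on liftOver alone therefore excludes usable loci from mouse work.

1. Fetch the human-to-mouse chains and the Ensembl EPO mammalian alignment, and bring coordinates onto matching assemblies. We use EPO because an alignment built from the same chains would largely repeat their gaps.
2. Map the list using liftOver with minMatch at 0.1. This admits partial matches, although it cannot find anything the chains omit.
3. Look up the whole list in EPO, passing candidates with one or more bases aligned to a mouse base. Gaps do not count, because they supply no mouse sequence.
4. Assign a candidate to the culture-only route only if both searches fail. This step matters most, as it can roughly halve that list. Support for that size is slim, so never use it as a correction factor.
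5. Calculate the culture-only share as 1 − (A + B − C)/N. Here A counts liftOver successes, B counts EPO successes, C counts successes in both, and N counts all candidates. Subtracting C prevents double counting.
6. Where mouse heart peaks are available, mark mapped candidates that overlap one as conserved. Keep the other mapped candidates in their own category, because a locus without signal still has alignable sequence.
7. Record how many candidates were placed by both sources, each alone and neither. Verify that shared placements coincide, and review neighboring gene order for a sample of rescued loci. Either source can contribute false matches that would waste an experiment.
8. Redo the split with more aligned bases required, to reveal assignments that rest on very little sequence.
9. Label the remainder "not alignable by either method," since that is all we have shown. Without EPO, use "not mapped by liftOver" and flag the count as probably too high.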